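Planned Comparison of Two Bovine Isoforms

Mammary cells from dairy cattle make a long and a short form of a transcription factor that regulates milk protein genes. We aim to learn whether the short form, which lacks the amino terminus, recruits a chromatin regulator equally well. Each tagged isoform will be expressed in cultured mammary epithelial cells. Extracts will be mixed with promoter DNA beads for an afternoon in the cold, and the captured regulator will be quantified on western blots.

Each band arises from both binding and survival in the extract. Routine cocktails leave proteasomes mostly active, so selective destruction of the short isoform could pass for weak recruitment. We will keep 20 µg/mL fresh MG-132, plus the cocktail, in every extract throughout binding. Its benefit here is untested, so we will first blot complete reactions with drug or DMSO, accepting conditions where final/initial signal approaches one for both isoforms and the regulator. Site arrangement and regulator supply also shape recovery, so we will use one site known to support recruitment and divide captured regulator by each extract's input.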